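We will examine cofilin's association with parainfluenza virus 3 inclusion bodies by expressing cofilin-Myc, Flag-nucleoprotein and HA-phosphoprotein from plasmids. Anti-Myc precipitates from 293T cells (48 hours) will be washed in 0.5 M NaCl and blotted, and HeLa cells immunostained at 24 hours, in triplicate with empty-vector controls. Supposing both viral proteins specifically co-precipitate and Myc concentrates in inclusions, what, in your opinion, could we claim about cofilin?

Nucleoprotein and phosphoprotein bind each other, so cofilin could bring down both by contacting either one, or through a bridge such as actin. That would matter for naming a direct binding partner, but your question concerns association with the inclusions they form together, and any of those arrangements would qualify. Recovery after 0.5 M NaCl washes, with clean empty-vector controls, argues for a fairly stable association, while the imaging independently places it inside cells.

You could reasonably claim that tagged cofilin associates with nucleoprotein–phosphoprotein complexes and is recruited to their inclusion bodies in transfected cells, without needing any other viral protein.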